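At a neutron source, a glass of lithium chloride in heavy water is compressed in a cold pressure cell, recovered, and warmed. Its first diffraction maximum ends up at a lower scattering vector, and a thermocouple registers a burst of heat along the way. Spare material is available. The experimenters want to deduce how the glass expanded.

Halo position and enthalpy depend on the state of the glass. Their net changes therefore depend only on the end states and cannot identify the path.

Suppose two distinct glasses exist. Each has its own relaxation time, τ = τ₀ exp[E/(RT)], with activation energy E and gas constant R. Each softens when τ reaches the experimental timescale, so two glass transitions are expected.

Now suppose one glass merely holds frozen-in compression. It expands and releases heat upon softening, then softens at about the same temperature when reheated. Only one transition is expected.

The test follows directly. Pressure-anneal spare material to expose its transition, scan it calorimetrically just past the exotherm without crystallizing, anneal near 128 K for 30 minutes, cool, and rescan. A separate, lower first-scan transition supports polyamorphism. One large shared transition matching a concentrated heavy-water reference supports relaxation. A large rescan step alone fits either model.

Require agreement from diffraction every 2 K, where coexisting halos favor conversion and drift favors relaxation, although overlap can mimic drift. Published evidence is mixed, so verify both predictions across your own concentration series.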